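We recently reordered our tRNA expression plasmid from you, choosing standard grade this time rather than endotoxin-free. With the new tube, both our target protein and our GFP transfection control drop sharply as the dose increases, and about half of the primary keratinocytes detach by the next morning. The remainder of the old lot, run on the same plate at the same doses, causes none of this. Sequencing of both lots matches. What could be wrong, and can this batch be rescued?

The most likely cause is endotoxin in the standard-grade prep, and the batch can usually be rescued. Standard purification can leave enough endotoxin and other bacterial material to stress primary cells, which fits the detachment and the loss of both proteins. Your side-by-side comparison and sequencing effectively clear the construct, cells and transfection reagent.

I would proceed as follows.

1. Compare both lots by fluorometric assay, absorbance and agarose gel. This checks the less likely causes, which are a wrong concentration or carryover of salt, solvent or bacterial nucleic acids. Expect an A260/280 of about 1.8 to 1.9, an A260/230 of at least 2.0 and mostly supercoiled DNA. Adjust the dose if the concentration is off, or ethanol precipitate if A260/230 is low. Good ratios do not exclude endotoxin.
2. Measure endotoxin in both lots with an LAL or recombinant factor C assay, if available. Endotoxin-free grade is typically below 0.1 EU/µg. Otherwise, go straight to cleanup, keeping an untreated aliquot.
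3. Clean the DNA with an endotoxin removal kit suitable for plasmids. Alternatively, add Triton X-114 to 1%, chill on ice for 10 minutes, warm to 37 °C for 10 minutes, spin at room temperature or warmer, and keep the upper phase. Do three rounds, then precipitate, wash twice with 70% ethanol and dissolve in endotoxin-free water. The kit is safer for keratinocytes because residual detergent is toxic. Precipitation or sterile filtration alone will not remove endotoxin.
4. Requantify, as you will lose some DNA, and test the cleaned, untreated and old lots on one plate with equal total DNA. If attachment and GFP match the old lot at your highest dose, the batch is fit to use.

If toxicity persists, or your cells are scarce, reorder endotoxin-free grade, quoting both lot numbers, or retransform and use an endotoxin-free prep kit. Save some old lot as your reference. The untreated DNA is still fine for cloning.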